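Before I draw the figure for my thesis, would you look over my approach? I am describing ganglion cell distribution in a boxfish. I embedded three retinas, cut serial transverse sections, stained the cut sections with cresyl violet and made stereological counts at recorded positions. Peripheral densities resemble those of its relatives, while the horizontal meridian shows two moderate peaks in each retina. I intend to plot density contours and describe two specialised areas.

Go ahead with that description. Separate, modest peaks raise concern in whole-mounts, where dye must enter through the retinal surface and clinging vitreous can hide much of a continuous streak. You stained after sectioning, so the dye reached the cells directly through the cut faces, and that barrier does not apply.

Align the three retinas by their orientation and optic nerve heads, plot each with the same contour intervals, and give the position and density of both peaks with their sampling error. State whether your counts include displaced amacrine cells.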